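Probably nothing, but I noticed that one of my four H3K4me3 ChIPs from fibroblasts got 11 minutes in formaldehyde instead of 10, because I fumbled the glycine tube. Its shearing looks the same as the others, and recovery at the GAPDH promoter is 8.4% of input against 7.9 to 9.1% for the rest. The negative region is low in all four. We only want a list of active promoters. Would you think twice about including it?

No, I'd include it. An extra minute of formaldehyde is well within ordinary handling variation, and H3K4me3 is an abundant, forgiving mark. Meaningful overfixation would tend to show up as poorer shearing, lower recovery or higher background, and you see none of those. Your 8.4% sits right in the middle of the other samples.

Note the 11 minutes in your records and prepare that library alongside the rest, with the same DNA amount and PCR cycles. It needs no special correction. About 20 million uniquely mapped fragments per sample is plenty for this purpose, with an input sequenced to a similar depth.

For the promoter list, call peaks on each replicate against input, using MACS2 in its default narrow mode with a q value cutoff of 0.05. I'd keep promoters with a peak within 1 kb of an annotated transcription start site in at least three of the four samples. That also stops any one replicate from driving the result.

When you come to use the list, remember that H3K4me3 also marks poised promoters and many CpG island promoters with little transcription. If you need active to mean expressed, intersect it with fibroblast RNA-seq, for which a well-matched public dataset will usually do.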